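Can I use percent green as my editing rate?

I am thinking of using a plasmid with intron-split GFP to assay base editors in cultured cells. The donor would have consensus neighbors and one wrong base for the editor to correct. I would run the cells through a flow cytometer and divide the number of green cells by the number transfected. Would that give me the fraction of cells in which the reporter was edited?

Best answer: That quick calculation could credit the editor with cells that would have been green anyway. With consensus flanks, a reporter can keep fluorescing after any one substitution in the two donor bases. This is known for a mouse Vim intron on plasmids in HEK293T and N2a cells. It is not established generally for other introns or single-copy constructs, but you should check for it in yours.

Subtracting a no-editor well will not rescue the count, because an already green cell adds nothing to it when edited.

Make both donor bases wrong instead, and arrange for the editor to fix one. The resulting single mutant serves as your on state. Clone a few such starting constructs together with their predicted products, then transfect them individually with a marker and no editor. Compare their positive fractions and intensities with marker-only cells after three days. Test likely bystander products as well, since a change in the adjacent exon can erase the signal.

Calculate your percentage using a pair that goes from background to strongly green.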